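In C. elegans expressing APOE4 throughout the nervous system, the HSN egg-laying neuron often has a kinked or hooked proximal axon, the short stretch between soma and vulva. This resembles a guidance error, but dismissing it discards a useful readout. Nearly all axons project properly overall at L4, and any excess of abnormal paths is slight on adult day 1. By day 3, expect them to be nearly three times as common as in controls. Deleting ptl-1, the worm's tau gene, partly suppresses both these shapes and internal hatching (bagging).

Soma size and brightness mislead in these strains, because deleting ptl-1 alone makes the GFP-labeled soma look larger and dimmer without increasing bagging.

Classical degeneration, meaning blebbing, beading, or missing processes or cells, also occurs by day 3 and tracks bagging across APOE3, APOE4 and modifiers such as APP. Informal observation suggests that it is not always evident, for unknown reasons.

The abnormal paths may reflect degeneration. Their timing and normal soma positions argue against gross developmental errors, though adult growth could instead bend the axon or expose a subtle earlier flaw.

To compare genotypes:

1. Prepare control, modifier-only, APOE4 and combined strains. Sterilize all imaging groups as a precaution against distortion by internal larvae. FUdR from mid-to-late L4 works.

2. On adult day 3, image only worms lying strictly on their sides, and score blind to genotype. About 80–100 per genotype is workable.

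3. Accept two normal shapes: two segments joined at a right angle, or a single segment running ventrally.

4. Count an extra turn of about 90°, an atypical stretch at about 45°, or an anterior hook as abnormal, even in an unbroken axon. Compare abnormal fractions by chi-squared test, with path length as a supporting measure.

5. Score classical degeneration separately. APOE4 and ptl-1 deletion each dim the reporter, so confirm apparent loss independently of GFP. Try differential interference contrast optics first.

6. Score bagging in unsterilized animals of the same genotypes.

Axon path tracks bagging across populations. It isn't established that it predicts bagging in an individual, or works with other modifiers or in older adults, so validate both axon path and classical scoring in your own strains.

Report abnormal paths as an age-related shape change, since they do not demonstrate cell death. Use a morphological readout as evidence of functional rescue only if it ranks the genotypes, including the modifier-only strain, as bagging does.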